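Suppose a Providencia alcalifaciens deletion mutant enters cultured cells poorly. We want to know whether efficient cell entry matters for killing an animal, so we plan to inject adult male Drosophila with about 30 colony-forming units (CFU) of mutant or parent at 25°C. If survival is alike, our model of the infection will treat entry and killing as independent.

Start with what is measured. Let W(t, d) and M(t, d) be the fractions alive at time t after dose d of wild type or mutant, and define D(t, d) = M(t, d) − W(t, d).

The proposed model needs D to stay near zero across relevant doses. The experiment estimates only D(t, 30). For one mutant at least in this system, D(t, 30) is near zero while D(t, 10) becomes positive, because flies die later and less often. Overlap at 30 therefore cannot establish independence. A second mutant has its own D, so detecting it does not close the gap.

It follows that we must also measure just below full lethality, around 10 CFU, where a few flies outlast wild type. Because D assumes equal d, we inject both strains on one day and plate both inocula. We follow over 50 flies per group, plus buffer controls, every 2–6 hours for about four days and apply a log-rank test.

A repeatable difference reversed by complementation ties the gene to killing, although entry need not be the mechanism. We will leave independence out of the model and run both doses first.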